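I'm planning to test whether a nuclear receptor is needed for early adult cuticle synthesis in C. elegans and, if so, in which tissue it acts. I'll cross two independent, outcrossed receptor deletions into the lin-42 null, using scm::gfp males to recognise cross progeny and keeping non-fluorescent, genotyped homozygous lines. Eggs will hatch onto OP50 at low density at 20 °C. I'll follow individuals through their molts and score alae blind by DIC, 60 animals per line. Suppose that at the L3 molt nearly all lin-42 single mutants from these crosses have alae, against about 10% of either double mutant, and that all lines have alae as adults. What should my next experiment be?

Both deletions take early alae from nearly all animals to about one in ten, yet every line makes alae as an adult. On its face, the receptor is needed for the precocious cuticle of lin-42 mutants, and the next job is to find where it acts.

Were that work to lead nowhere, I would look back at the crosses. The scm::gfp males contribute a whole genome, and discarding fluorescent animals removes the reporter without necessarily removing a hidden suppressor. However, your single mutants came through those same crosses and kept the phenotype. An unlinked suppressor would have had to end up in both doubles while missing the controls, and a linked passenger would have had to accompany two independent, outcrossed deletions. Neither seems likely enough to justify rebuilding the strains.

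Starvation or passage through dauer can alter heterochronic phenotypes, but your animals hatch onto food at low density and 20 °C. Slow growth could imitate suppression if you scored by the clock, whereas you follow each animal's molts. Blind scoring limits bias over faint ridges, and the adult alae show that the doubles can build the structure.

I would therefore move to tissue-specific rescue. Seam cells make the alae and are the leading candidate, although the surrounding hyp7 syncytium could influence their timing. The readout has plenty of room, since restoring the receptor in the right place should raise early alae from about 10% toward the single-mutant level.

Put single-copy, fluorescently tagged receptor transgenes into one double mutant, driven by a seam promoter in one line and a hyp7 promoter in another, and score the L3 molt as before. Include the receptor's own promoter as a positive control, and check where the tag appears, because seam daughters fuse with hyp7 and can carry protein into it. I am confident that the suppression is real, and moderately confident that seam expression will reverse it.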